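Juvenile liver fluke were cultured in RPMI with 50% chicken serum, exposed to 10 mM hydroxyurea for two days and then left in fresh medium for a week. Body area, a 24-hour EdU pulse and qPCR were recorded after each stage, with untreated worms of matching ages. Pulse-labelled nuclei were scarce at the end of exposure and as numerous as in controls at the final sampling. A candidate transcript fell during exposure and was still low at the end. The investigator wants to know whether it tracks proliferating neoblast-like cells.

Let f be the share of sampled RNA that comes from proliferating cells, and let q be the candidate's abundance within that RNA. If no other cells express it, its whole-worm abundance is f × q. Dividing by the age-matched control gives:

R = (f treated / f control) × (q treated / q control).

If q is roughly restored once the drug is gone, R after washout follows the proliferating population. It should approach one when that population recovers.

Requiring this rebound goes wrong when proliferation stays suppressed, as it can three days after a week at 25 mM, despite renewed body growth. In that case f stays small and a true neoblast transcript stays low.

Here, however, final pulse labelling matches the controls. A pulse measures current proliferation, so these worms have recovered, and the ordinary fall-and-rebound test applies.

Calculate R at both stages across biological replicates, and require a decrease followed by a return towards one. This candidate stayed low while proliferation returned, so it fails the test and should not be advanced as a marker of proliferating cells.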